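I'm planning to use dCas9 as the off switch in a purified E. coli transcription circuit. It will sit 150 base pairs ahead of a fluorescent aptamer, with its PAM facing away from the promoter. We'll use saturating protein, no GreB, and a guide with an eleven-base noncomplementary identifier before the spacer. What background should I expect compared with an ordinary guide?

Your switch has an unattached stretch of strand at the place where it will be forced open. A fastening made of base pairs is probably easier to peel when such a stretch is available, however fully the site was occupied to begin with.

With the PAM facing away, polymerase reaches the guide's 5′ end first, and that carries your identifier. Expect more background, which could easily be misread as a second promoter downstream.

An ordinary guide already permits roughly 40% read-through by a lone polymerase in this orientation, and an unpaired 5′ extension raises it. Evidence on tails is limited, so measure the increase against an identifier-free guide at equal reaction times. For a tighter off state, replace the identifier with a six- or seven-base inverted repeat. By pairing with the displaced DNA strand it bridges the bubble, and should cut single-round passage to about 10%, though leakage under repeated initiation needs measuring.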